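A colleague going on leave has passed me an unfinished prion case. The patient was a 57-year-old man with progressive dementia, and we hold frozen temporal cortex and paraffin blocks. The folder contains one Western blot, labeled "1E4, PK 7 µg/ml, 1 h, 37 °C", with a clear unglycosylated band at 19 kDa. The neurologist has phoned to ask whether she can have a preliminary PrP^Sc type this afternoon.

All I can give her today is the size and conditions, with the type undetermined. At so little proteinase K, 1E4 could show this band for type 2, type 1 or mostly PK-sensitive abnormal PrP. I cannot argue that an incomplete digest would only have made the fragment longer.

To separate those possibilities, I need equal aliquots at 0, 5, 10, 25, 50 and 100 µg/ml, keeping the same time and temperature, blotted with 3F4 as well as 1E4. Support for the low-dose effect is slim, so my own controls must go through every dose. I will trust only concentrations that put type 1 at 21 kDa and type 2 at 19 kDa while clearing non-CJD brain, most likely the top two.

Should his band stay put and react with 3F4, I have support for type 2. Should 21 kDa replace it, the answer is type 1. Two surviving bands would suggest a mixture. If it dies away around 25 µg/ml with nothing on 3F4, I will leave him untyped and request PRNP sequencing and immunohistochemistry alongside non-CJD sections.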